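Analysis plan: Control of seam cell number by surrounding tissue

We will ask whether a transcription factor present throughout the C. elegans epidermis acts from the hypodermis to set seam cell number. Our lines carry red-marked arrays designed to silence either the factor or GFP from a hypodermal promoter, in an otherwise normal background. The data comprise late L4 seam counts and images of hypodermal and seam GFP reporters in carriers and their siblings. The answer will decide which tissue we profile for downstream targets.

Assigning the site of action depends on whether the seam is also silenced. Assuming that it is, because RNAi is systemic, could make us discard a real effect between tissues. Our working expectation is local knockdown, since an intron-spaced hairpin can deplete hypodermal GFP while visibly sparing the seam.

1. We will confirm that each array uses this design under dpy-7syn1. Native dpy-7 lines will be excluded because that promoter is weakly active in dividing seam cells.
2. GFP hairpin carriers will be classed as having absent, reduced or unchanged signal in each tissue, at exposures fixed on non-carriers. Findings on spread differ among labs, so these controls must match our stage and array dose.
3. Seam dimming will suspend interpretation pending a sid-1 test, with recovery indicating transport and persistence suggesting leakage.
4. If only the hypodermis dims, altered seam counts in otherwise healthy carriers of the factor hairpin, relative to siblings, will justify hypodermal profiling.

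Support for sparing is sparse and qualitative, so our conclusion will allow for modest undetected seam knockdown.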